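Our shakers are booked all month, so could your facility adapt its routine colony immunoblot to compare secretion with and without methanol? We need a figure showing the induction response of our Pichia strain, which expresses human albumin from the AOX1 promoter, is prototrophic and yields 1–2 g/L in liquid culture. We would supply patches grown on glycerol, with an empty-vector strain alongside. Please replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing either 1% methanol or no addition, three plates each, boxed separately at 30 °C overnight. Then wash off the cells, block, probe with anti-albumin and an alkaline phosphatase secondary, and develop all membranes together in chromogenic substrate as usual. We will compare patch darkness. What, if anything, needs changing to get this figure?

I need patch darkness to distinguish induced from uninduced secretion. The strain is prototrophic and the agar is rich, so I expect both sets to stay active overnight. Separate boxes deal with methanol vapour, and the empty-vector strain will reveal cross-reaction or endogenous phosphatase.

If induction works, I expect dark patches on methanol. But will the others be pale? AOX1 is repressed by glycerol, and the no-addition plates contain none. Once the carried-over glycerol is used up, those cells will be living on yeast extract and peptone, with the promoter derepressed. I would expect perhaps a few percent of induced expression.

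That might be invisible with a poor producer, but this strain yields 1–2 g/L. Even 1% of that is 10–20 ng per microlitre. Liquid titres translate only roughly to an overnight patch, yet the membrane captures albumin continuously, directly beneath the cells, and alkaline phosphatase detection reaches nanogram amounts. Routine development could therefore turn both sets dark, making strong induction look just like no induction. Developing them together would not prevent saturation, and the empty vector would be blank either way.

So I need a baseline in which the promoter stays repressed. Keeping those cells on glycerol should provide it, and it mirrors the usual glycerol-to-methanol switch in liquid culture. The contrast will then include both release from repression and induction by methanol, and will be qualitative.

I will replace the no-addition plates with plates containing 2% glycerol, keeping the three replicates, separate boxes and empty-vector patches. Because even slight leakage may show with this strain, I will watch the shared development and stop all membranes as soon as the methanol patches are clear. The figure will be labelled glycerol versus methanol.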